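**Testing whether a protein region is required**

In a large multidomain viral protein assayed in cultured cells, a long terminal deletion can retain partial function where several shorter ones abolish it, even though the inactive proteins appear at the expected sizes on an immunoblot. Anyone who stops at the shorter deletions can mistake a dispensable region for an essential one.

Every truncation both removes sequence and creates a new protein. Nested cuts can share one defect, so their failure cannot prove that the missing sequence is needed.

**Where it applies**

The recovery rests on a single construct of herpes simplex virus 1 pUL37, tagged with C-terminal EGFP. In Vero cells, deleting 71, 249, 289 or 371 N-terminal residues abolishes replication, whereas deleting 480 gives about a fifth of the wild-type yield. That protein is nevertheless mislocalized in RPE-1 cells.

The cause is unknown. The shorter deletions may disturb folding or expose an inhibitory domain. Alternatively, recovery may be peculiar to that construct or isolate. The working deletion itself cuts into a domain, so clean domain removal should not be assumed to explain it.

How often recovery occurs isn't established, and another protein or endpoint may behave differently. Don't expect it, but add one or two whole-region deletions by default, since they cost little compared with a wrong conclusion.

**Procedure**

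1. Delete the whole suspect region, even if every shorter deletion fails. This tests the remainder alone.
2. Measure each construct's function as a percentage of wild type, including mislocalized constructs, which can still work. Truncating from both ends is a workable way to find which portion suffices.
3. Check the whole-region deletion by assaying two independent clones beside wild type, a null and an inactive shorter truncation, with an immunoblot.
4. If the protein is absent, the test is uninformative, so move the boundary. If it is present but inactive, first try another endpoint and a folding or partner-binding test.

**When the usual reading is right**

A verified deletion that keeps full activity shows that those residues are unnecessary in that assay. If you only need to know whether a particular truncated allele works, its own result answers the question. If a truncation removes the only active site for the measured activity, deleting more cannot restore it.

**What to conclude**

If the remainder is reproducibly more active than the null, call the region dispensable in that assay and give the percentage. If it accumulates and appears folded but stays inactive at more than one endpoint, report that the results support a requirement. If you have tested only partial deletions, report that those truncations abolish function and leave the requirement open.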